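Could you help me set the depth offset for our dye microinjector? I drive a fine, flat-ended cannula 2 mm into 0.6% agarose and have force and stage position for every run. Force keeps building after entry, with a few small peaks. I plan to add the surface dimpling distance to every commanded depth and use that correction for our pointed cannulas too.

Measure each tip's offset separately. Flat ends can form conical cracks and compress gel, leaving penetration well short of travel. Their force slopes can be tens of times those of thin points cutting straight cracks.

First, film both cannulas with DiI at 2 mg/mL in ethanol to reveal cracks. Next, record withdrawal force, since friction can also explain your rise. Finally, calculate travel minus filmed penetration at the target depth, grouping runs by tip and crack shape.

Evidence varies between labs and may not transfer to cannulas, so verify placement in fresh gel.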